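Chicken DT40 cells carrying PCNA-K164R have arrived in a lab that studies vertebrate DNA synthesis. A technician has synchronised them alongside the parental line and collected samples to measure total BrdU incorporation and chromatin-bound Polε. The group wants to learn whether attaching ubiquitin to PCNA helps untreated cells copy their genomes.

**Why are two lines insufficient?**

K164R may weaken PCNA itself. In fission yeast, Rad18 deletion does not reproduce its bulk slowdown, and neither Rad18 nor SUMO ligase Pli1 deletion reproduces its Polε loss.

**What would implicate ubiquitin?**

Cells lacking the ubiquitin ligase RAD18 should share the defect, with the double mutant no worse. Look for yeast rad18Δ's subtler signs: lagging late regions, reduced loaded PCNA and extra single-stranded gaps.

**Must chicken cells match yeast?**

No, and published findings vary. Run these controls, checking for residual ubiquitylation in denaturing extracts.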